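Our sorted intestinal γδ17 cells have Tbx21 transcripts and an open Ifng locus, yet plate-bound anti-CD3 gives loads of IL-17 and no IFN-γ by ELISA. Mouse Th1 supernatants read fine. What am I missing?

Probably a cytokine signal, most likely IL-23. Tbx21 and an open Ifng locus show that the cells are poised, but TCR stimulation alone favors IL-17 in γδ17 cells.

Try 40 ng/mL IL-23 for three hours, then add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin for 3.5 hours, and stain intracellularly for IFN-γ and IL-17A. In cells from healthy small intestine, IL-12 tends to reveal fewer double producers. Including RORγt will distinguish true responders from contaminating type 1 cells.

This may not carry over to sorted cells on anti-CD3, so stain an unsorted control too. For ELISA, omit monensin and compare IL-23 with IL-12 plus IL-18 and IL-1β plus IL-23 (combinations at 10 ng/mL each), with and without anti-CD3. Collect supernatants at 24 and 72 hours, using around 10,000 to 20,000 cells in 100 µL to keep the signal concentrated.

If protein is still absent, check IL-23 activity and Tbet protein, then measure Ifng mRNA. Induced transcript suggests post-transcriptional restraint, while no induction suggests they need further priming, so try cells from inflamed gut.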